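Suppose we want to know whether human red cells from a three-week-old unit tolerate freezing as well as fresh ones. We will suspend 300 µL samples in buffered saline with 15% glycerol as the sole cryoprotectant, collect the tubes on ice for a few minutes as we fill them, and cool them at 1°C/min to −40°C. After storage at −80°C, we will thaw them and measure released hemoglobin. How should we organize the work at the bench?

Collect the tubes on ice and freeze them together, just as planned. Some of you may hesitate, because there is a very similar experiment in which that would be a mistake. When the mixture also contains the ice recrystallization inhibitor β-PMP-Glc at 110 mM, a brief wait on ice, or no wait at all, forfeits the additive's protection. Those samples need a timed 5–10 minutes at room temperature, after which about half the cells survive.

But look at what is in our tubes. Glycerol is the only protectant. For small red cell samples cooled slowly in 15% glycerol, a cold or omitted incubation makes little difference. You will lose about two thirds of the cells either way, so don't blame the ice bucket when you see a deep red supernatant.

Spend your effort on the comparison you care about. Match the cell concentrations, put fresh and older samples in every run, and express released hemoglobin as a fraction of each sample's total. Then take the rack from the ice to the freezer.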